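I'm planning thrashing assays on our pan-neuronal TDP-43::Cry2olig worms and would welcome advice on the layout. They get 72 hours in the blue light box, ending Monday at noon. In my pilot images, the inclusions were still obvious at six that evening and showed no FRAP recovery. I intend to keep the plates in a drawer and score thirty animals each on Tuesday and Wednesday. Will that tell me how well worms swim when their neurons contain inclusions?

Probably not, because most of the inclusions may be gone before Tuesday's session. In worm neurons they can look immobile after six dark hours and nevertheless dissolve at roughly twelve, with the signal eventually returning to a mainly nuclear pattern. FRAP watches for a minute or so and misses material leaving over hours.

The most useful change is to stagger the light treatments so that each ends just as its scoring session begins. Finish within six hours until you have worked through this plan.

1. Prepare separate plates for imaging at lights-off and 1, 6, 12, 16 and 24 hours later. Use each once, since the microscope's blue light can reactivate the tag. Include never-illuminated worms of matching age throughout.
2. Put a Cry2olig-only line through the same schedule. After days of light, even its clusters may recover poorly at one hour and loosen by six, so timings from briefly pulsed cultured cells won't serve.
3. Count inclusions along 20 micrometers of neurite from the soma. With N as the illuminated mean and D as the unilluminated mean, calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)]. When R drops, verify that neurons are intact and their signal is mainly nuclear.
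4. Score thrashing while R is still about one, and image siblings at every session.
5. Score dark-reared fusion worms too, because the fusion itself harms neurons and movement. Add illuminated Cry2olig-only worms, which can have mild crawling defects.

You can keep the drawer plates as a recovery experiment. Poor swimming there could reflect earlier injury, so it would not show that inclusions remain.

Please don't substitute my twelve hours for your own time course. It is a qualitative figure for low expression, and experience in other labs is mixed. Stronger expression or a disease mutation might lengthen it.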